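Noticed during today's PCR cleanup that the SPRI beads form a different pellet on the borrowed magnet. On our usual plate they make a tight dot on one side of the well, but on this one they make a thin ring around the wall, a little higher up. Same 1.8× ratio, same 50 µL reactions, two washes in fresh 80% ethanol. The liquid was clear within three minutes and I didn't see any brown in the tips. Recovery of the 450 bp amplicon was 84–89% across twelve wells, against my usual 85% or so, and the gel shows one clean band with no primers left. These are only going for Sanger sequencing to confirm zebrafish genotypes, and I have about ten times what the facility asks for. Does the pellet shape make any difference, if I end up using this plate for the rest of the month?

No, the shape makes no difference to your results, so use the plate for the rest of the month. It simply has ring magnets, which pull the beads all around the wall, whereas your usual plate pulls them to one side. Your recovery is normal, the primers are gone and you have plenty for Sanger.

Keep the same protocol, and aspirate with the tip down the center of the well. Because the ring sits higher, make sure the elution buffer reaches it, pipetting it over the wall if you use a small volume. A thin ring can also dry faster than a dot, so elute once it loses its shine. Today's samples are ready to send.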